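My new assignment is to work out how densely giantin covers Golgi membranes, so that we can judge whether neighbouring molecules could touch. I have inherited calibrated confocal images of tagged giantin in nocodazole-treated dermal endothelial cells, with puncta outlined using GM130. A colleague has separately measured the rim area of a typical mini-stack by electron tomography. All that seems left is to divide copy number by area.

I should divide total giantin by total mini-stacks before bringing in the area. The tomography describes one stack, whereas roughly half my puncta may be pairs, so their average would overstate density about 1.5-fold.

I'll give each punctum n = max(1, round(L/l)) stacks, using its deconvolved length L and the tomographic single-stack length l, probably near 0.6 μm. Density is then (Σ molecules / Σ n) / rim area.

Evidence for pairing is uneven across labs, so I'll look for partners in the tomograms and check that double-length puncta carry double the signal.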